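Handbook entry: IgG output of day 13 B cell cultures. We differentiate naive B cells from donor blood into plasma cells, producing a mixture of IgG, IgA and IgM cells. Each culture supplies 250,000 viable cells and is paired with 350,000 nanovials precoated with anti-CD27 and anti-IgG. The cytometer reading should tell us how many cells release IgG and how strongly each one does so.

1. Clear debris on a density gradient, wash, and chill the cells in 50 µL, so that little old IgG comes along.
2. **Add 1.4 µg of unconjugated anti-IgG in 5 µL (about 25 µg/mL) before any nanovials.** Chilled cells still leak IgG, which would permanently label non-secretors' nanovials unless intercepted. Biotinylated antibody is unsuitable because it binds their streptavidin.
3. Pipette the unwashed mixture through the nanovial pellet for 30 seconds on ice. Add 1 mL of cold, biotin-free medium and allow one hour on ice for attachment.
4. Rinse on a 20 µm strainer with two 1 mL portions of cold buffer, because leftover blocker would steal real signal.
5. Backflush with 2 mL into a buffer-precoated tube and pellet at 300 × g for five minutes at 4 °C.
6. Rotate in warm, blocker-free medium at 10 rpm and 37 °C for **only 30 minutes**, since saturation hides differences between secretors.
7. Stain on ice for IgG, IgM and IgA. The IgM and IgA cells should be IgG-dim. The dose is a starting point, so initially compare them with an unblocked aliquot.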